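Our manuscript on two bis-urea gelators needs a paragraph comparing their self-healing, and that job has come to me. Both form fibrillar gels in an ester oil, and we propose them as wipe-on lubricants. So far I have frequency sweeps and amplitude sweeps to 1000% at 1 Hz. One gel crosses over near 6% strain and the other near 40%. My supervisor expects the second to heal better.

The crossovers tell me when these gels yield, which won't predict what returns. Nor can I stop at 100% just because both flow there. Surviving fibres probably reconnect after that treatment, whereas wiping could leave only a small fraction of the stiffness. I need to reach about 700%.

I'll take a shared linear probe strain from the sweeps and measure a settled G′₀ on new loadings. Then come 3-minute bursts at 100%, 200% and onward to 700%, each followed by 30 minutes of probing. Healing is 100 × recovered G′ / G′₀, with the denominator fixed so that accumulated damage stays visible.

To distinguish strain size from repeated punishment, I'll also cycle unused gel four times at each extreme and near the half-recovery strain. Every run gets 10 minutes of breaking and 50 of rest, with all rests extended if G′ hasn't levelled off.

The paragraph will give both extremes and their timings, stressing the higher strain. There is too little evidence to call 700% universal, so I'll show the whole trend, inspect the rims and repeat poor recoveries at a second gap.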